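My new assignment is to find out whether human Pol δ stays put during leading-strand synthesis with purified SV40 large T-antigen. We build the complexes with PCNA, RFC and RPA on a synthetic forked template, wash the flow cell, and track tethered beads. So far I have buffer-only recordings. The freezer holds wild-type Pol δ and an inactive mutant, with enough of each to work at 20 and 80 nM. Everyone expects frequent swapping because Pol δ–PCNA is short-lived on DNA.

The usual move is to add dead polymerase and read exchange from how much the runs shrink, but that assumes the mutant can displace the resident and does nothing else. T-antigen binds Pol δ and can hold it for minutes. Extra copies may also stabilize the helicase, making runs longer.

I'll use L ≈ v/(k₀(c) + k_ex·c), with run length L, speed v, mutant concentration c and displacement constant k_ex. The spontaneous stopping rate k₀ must be free to vary with c.

1. Most importantly, I'll compare buffer, wild type and mutant at matched concentrations, after confirming that the mutant also lacks exonuclease activity. Shorter runs with mutant than wild type suggest exchange. Equal lengthening suggests stabilization that needs no catalysis.
2. I'll give the mutant to T-antigen alone, where longer unwinding would support stabilization. Unwinding goes at about 1 bp/s, several times slower than synthesis, so I can tell them apart.
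3. I'll tabulate uninterrupted runs and total lengths separately, calling a pause at three seconds or more below a tenth of the mean rate. Inactive tethers will set my resolution, and bins below it stay out of the exponential fits.
4. I'll look for restarts when only mutant is free. These indicate that the original polymerase sat through the pause.
5. I'll assemble with mutant and supply wild type. A failure to rescue synthesis argues against exchange.
6. I'll run a bulk time course with saturating mutant. Normal growth that halts near the unchallenged single-molecule total length would show that the mutant competes, probably after the resident dissociates. That kind of replacement cannot shorten a run that has already ended.

If my baseline lies near the resolution, I'll trust an absence of shortening more than any fold gain. Extra polymerase binding will remain an inference unless I image it, and displacement could still occur above 80 nM or on the lagging strand.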